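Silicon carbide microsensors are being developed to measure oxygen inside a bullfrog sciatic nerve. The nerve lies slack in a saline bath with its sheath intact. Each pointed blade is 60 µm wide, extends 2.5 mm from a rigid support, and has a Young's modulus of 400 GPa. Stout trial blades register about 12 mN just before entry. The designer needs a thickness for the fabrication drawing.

Treat the blade as fixed at its base and free at its tip, and add safety margin afterward.

To see why, follow the loading. The recorded force F builds while the point presses on unbroken sheath. A stationary point would give an effective column length of 0.7L, where L is the unsupported length. Yet even a sharp point can slide around a nerve or roll it aside. The blade then bends toward a quarter sine wave, whose effective length is 2L.

Euler's condition becomes π²EI/(2L)² > F, with E the modulus. Substituting I = wt³/12 for width w gives the thickness:

t > [48FL²/(π²Ew)]^(1/3).

Required stiffness rises by (2/0.7)², about eightfold, so thickness doubles. Even a fivefold margin on the pinned load cannot cover that difference. Here the minimum is about 25 µm, against 12 µm with pinning.

Update F for that section, solve again, and then allow for force variation and fabrication error. This reasoning extends limited evidence from ganglia, so confirm it with force traces and video of repeated entries into fresh nerves.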